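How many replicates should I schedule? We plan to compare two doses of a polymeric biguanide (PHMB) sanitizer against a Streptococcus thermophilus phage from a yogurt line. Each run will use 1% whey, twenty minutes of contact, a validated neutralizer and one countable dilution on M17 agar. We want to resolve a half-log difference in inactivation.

Replication depends on what each count represents, and yours assumes that every object scored is a single unit. Whatever a method cannot separate, it scores once, and averaging won't restore the missing number. Analyses that cluster neurons' responses have a comparable problem: they tend to find too few encoded variables, probably because similar ones fuse into one cluster.

For you, the unresolved group would be several phages starting one plaque. Clumps just three times larger at one dose would supply nearly your whole half log, with no difference in killing.

PHMB can clump intact lactococcal phages, overstating inactivation even when the neutralizer works. For your phage that is only a suspicion, so schedule three pilot trials first. Sample both doses and a water control at 0, 2, 10, 20 and 30 minutes, and calculate titers from consecutive tenfold dilutions. If dilutions repeatedly conflict, or titers bounce back beyond control scatter, report inactivation as unquantifiable instead of adding runs. If they behave, size the experiment from the pilot's variance, and describe the outcome as plaque reduction until electron microscopy has checked for stable clumps.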